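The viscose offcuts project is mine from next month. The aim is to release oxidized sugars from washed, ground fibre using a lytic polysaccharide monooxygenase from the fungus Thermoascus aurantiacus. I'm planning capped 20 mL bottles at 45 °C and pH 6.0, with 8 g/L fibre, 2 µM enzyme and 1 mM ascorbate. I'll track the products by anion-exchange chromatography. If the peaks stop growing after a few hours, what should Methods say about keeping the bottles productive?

My instinct is to write "replenish ascorbate." Yet that fails for the bacterial enzymes mgLPMO10 and ScLPMO10C on microcrystalline cellulose with 1 mM ascorbate at 50 °C. They stop with reducing power to spare, resume when given new enzyme, and make less if ascorbate accompanies it. I can't assume a fungal protein on viscose follows suit, but if it does, my instinct would waste the night. I need a pilot bottle.

1. I'll sample at two and four hours, continuing until consecutive readings are level.
2. Keeping the fibres suspended, I'll dispense twelve 1 mL portions.
3. Three will get buffer, three another 2 µM enzyme, three another 1 mM ascorbate, and three both. Buffer will even out the volumes.
4. All will shake at 45 °C for about 20 hours before I filter them and measure soluble oxidized products.
5. For each treatment, gain equals its mean product minus the buffer mean.

If enzyme gives a gain at least as large as the mixture's, Methods will specify just enzyme. If ascorbate achieves that, it will specify just ascorbate. If the mixture leads, it will specify both.

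My supervisor asks, "How much can we trust the top-up you pick? And what if the tubes just sit there?"

We can trust it for a first restart under the pilot's conditions. It doesn't promise double the yield or tell us that another round will work, so a second plateau calls for a new four-way split. If nothing beats buffer, I'll try the enzyme stock in a fresh reaction with ascorbate, verify pH and temperature, and see whether new fibre or fresh air revives the stalled material. I'll book the pilot first and hold the main bottles until its chromatograms are in.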